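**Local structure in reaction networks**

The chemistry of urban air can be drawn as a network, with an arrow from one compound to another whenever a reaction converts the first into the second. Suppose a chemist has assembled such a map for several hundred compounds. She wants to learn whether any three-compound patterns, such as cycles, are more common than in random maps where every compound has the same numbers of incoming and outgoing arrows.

Most people would run an edge-switching program once and read off its p-values. However, each random map is usually a modification of the last, and even 10,000 may explore too little to give repeatable significance. How often this affects reaction networks is unknown, so it must be checked directly.

First choose between a pattern's count and its concentration, meaning its fraction of all connected triples. Programs often test the latter, and because switching alters the denominator, the two can point in opposite directions. Calculate both.

Then run four or more chains from different seeds, retaining all counts. Overlay their histograms and compare means, standard deviations and conclusions. Where they differ, switch more before sampling and between samples. Lasting disagreement leaves significance unresolved.

If b of N maps equal or exceed the observation, use p = (b + 1)/(N + 1). Its resolution is roughly (1 + 2Σρ)/N, where Σρ sums the autocorrelations over lags. Multiply p by the number of patterns tested, and consider strongly correlated patterns together. Report the statistic, settings, fold enrichment and range of p-values across chains.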